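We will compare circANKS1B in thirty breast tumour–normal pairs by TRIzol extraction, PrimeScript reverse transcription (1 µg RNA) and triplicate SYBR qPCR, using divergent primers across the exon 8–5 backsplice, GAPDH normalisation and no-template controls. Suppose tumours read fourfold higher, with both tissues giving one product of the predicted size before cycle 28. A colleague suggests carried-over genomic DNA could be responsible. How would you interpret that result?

Let's draw the primers on the chromosome. The exon 8 primer points downstream and the exon 5 primer points upstream, so they face away from each other. Backsplicing brings them face to face, whereas ordinary genomic DNA gives them nothing to amplify exponentially.

Could mispriming get around that? Suppose, roughly, that our 1 µg of RNA carries 1 to 10% DNA, and we load a twentieth of the reverse transcription into each well. That is 0.5 to 5 ng of DNA, or about 150 to 1,500 copies of the locus. If one copy crosses threshold around cycle 36 or 37, even a perfectly matched genomic target would appear only around cycles 26 to 30. Mispriming at a generous one percent efficiency would add about seven cycles, leaving it far behind our signal. To explain a fourfold rise, it would have to supply three quarters of the tumour signal and also happen to give the predicted size.

A tumour duplication of exons 5 to 8 could make the primers face each other, but genomic breakpoints usually fall within introns. We would then have kilobases between the primers, too long for a short qPCR extension and inconsistent with our product. An exact exon-to-exon DNA join recurring across patients is very unlikely.

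DNA could also reach our ratio through GAPDH, which has processed pseudogenes. But GAPDH cDNA typically contributes roughly a million copies per well, against perhaps thousands of amplifiable genomic copies. That is around a percent, nowhere near fourfold.

We would therefore read the result as about fourfold more circANKS1B backsplice RNA relative to GAPDH in the tumours, with genomic DNA an implausible explanation. Our no-template controls do not test for DNA carry-over, so a few reactions without reverse transcriptase would answer the colleague directly, and we expect them to be blank or very late.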